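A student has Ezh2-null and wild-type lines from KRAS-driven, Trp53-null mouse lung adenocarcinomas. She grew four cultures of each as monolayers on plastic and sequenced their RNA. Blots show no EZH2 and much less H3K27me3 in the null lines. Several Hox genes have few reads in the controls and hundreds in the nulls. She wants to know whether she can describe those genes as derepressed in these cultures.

The usual reasoning runs from Ezh2 deletion to H3K27me3 loss to Hox transcription, and its weak link is that individual promoters can keep the mark. That happens when these cancer cells grow as tumoroids, where Hox genes stay silent.

Her cells grew as monolayers, where deletion does release Hox genes. Released promoters yield transcripts, and transcripts yield reads, so null counts should clearly exceed control counts, as hers do. She should run the ordinary null versus wild-type test and report the significant Hox increases as derepression in these cultures.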